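Accutase is meant to lift macrophages off their dish so that surface markers can be measured by flow cytometry. I read that a long, warm digestion also lowers staining for the marker CD11b, probably by cutting it. The cells seem to carry less than they did, despite the reagent's gentle reputation.

Centrifuging yeast lysate is meant to collect stress granules. Yet a protein that forms foci under mild heat can fail to pellet while the usual markers succeed, probably because its attachment doesn't survive lysis. Both procedures take away something vulnerable, and the readout makes it look naturally scarce.

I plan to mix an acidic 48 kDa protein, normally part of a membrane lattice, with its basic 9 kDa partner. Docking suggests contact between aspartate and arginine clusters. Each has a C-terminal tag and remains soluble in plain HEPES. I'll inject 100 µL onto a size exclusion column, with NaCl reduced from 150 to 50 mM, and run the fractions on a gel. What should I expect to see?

My reduced salt sounds gentle, as Accutase does, but it may still screen the clusters enough for the column to part them. Like the yeast protein, my small partner would then be missing from the fractions where it belongs. I expect mostly unaccompanied acidic protein, which I could misread as no affinity. Nothing is being cut here, so the thing to adjust is ionic strength.

A charge-driven pair that works in culture medium can need NaCl as low as 5 mM, with most complex lost by 10 mM. Mine may differ, as those values describe one pair. I'll dialyse, incubate and run in 20 mM HEPES, 5 mM NaCl, pH 7.2, then try 10, 20 and 50 mM. I'll put up with free basic protein adsorbing, and count only co-elution as evidence. To check for artifacts away from the resin, I'll use native mass spectrometry near 5 mM ammonium acetate.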